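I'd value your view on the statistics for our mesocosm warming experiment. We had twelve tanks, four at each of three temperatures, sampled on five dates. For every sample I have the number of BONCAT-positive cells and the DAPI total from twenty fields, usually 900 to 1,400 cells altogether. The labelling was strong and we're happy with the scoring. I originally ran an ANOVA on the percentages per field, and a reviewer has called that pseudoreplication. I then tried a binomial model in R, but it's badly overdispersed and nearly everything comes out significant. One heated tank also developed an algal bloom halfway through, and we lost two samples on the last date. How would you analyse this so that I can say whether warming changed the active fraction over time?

I'd sum the twenty fields to give one positive count and one total per sample, then fit a beta-binomial mixed model with tank as a random effect. The reviewer is right: temperature was applied to tanks, so you have twelve replicates. A plain binomial treats every cell as independent, which explains the flood of significance.

In glmmTMB, use cbind(pos, total - pos) ~ temp * date + (1 | tank), with family = betabinomial and both predictors as factors. The interaction asks whether warming changed the trajectory, and you can test it against the additive model. With so few tanks, use a parametric bootstrap, since the default tests tend to be optimistic. Check residuals with DHARMa, and consider an AR(1) term if neighbouring dates remain correlated.

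A good alternative, especially if that fit struggles, is to analyse each sample's logit proportion in lmerTest with the same predictors and Kenward-Roger tests. At around a thousand cells per sample, you lose little unless fractions are near zero or one. If the first date preceded heating, the interaction is your main test. Otherwise, the average temperature effect matters too.

Keep the bloom tank in the main analysis, because the bloom could itself be a response to warming, and report a second fit without it. If the conclusion changes, say so. Avoid adjusting for chlorophyll in the main model, as that could remove part of the effect. The two lost samples need no imputation, and those tanks' earlier dates stay in, provided the losses were accidental.

Use emmeans to report differences from the control in percentage points, with 95% intervals adjusted for multiple comparisons, and plot every tank's trajectory behind the treatment means. For the reviewer, add a simple ANOVA on one mean per tank, using the post-warming dates all tanks share. With four tanks per treatment, a nonsignificant result may still allow a sizeable effect, so let the intervals guide your wording.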